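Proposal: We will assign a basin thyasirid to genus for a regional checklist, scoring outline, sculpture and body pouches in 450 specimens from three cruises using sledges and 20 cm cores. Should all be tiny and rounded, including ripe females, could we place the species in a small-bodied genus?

Review: The three cruises obtain their animals in the same way, and a bias in a common step reappears in every result. Cell biologists face this when several cargoes released from one kind of tether all seem slow, possibly because release, rather than transport, is delayed.

Your gear may consistently miss large clams, perhaps deep or sparse ones. Young thyasirids can resemble adults of smaller genera and keep changing after maturity, so the placement could be wrong.

That result would not establish full-grown size or form. Please examine deep-digging, large-volume trawl samples, connect size classes by DNA or larval shell, and plot proportions against length. If such samples are unavailable, or shape is still changing in the largest shells, list the genus as provisional and adult form as unconfirmed.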